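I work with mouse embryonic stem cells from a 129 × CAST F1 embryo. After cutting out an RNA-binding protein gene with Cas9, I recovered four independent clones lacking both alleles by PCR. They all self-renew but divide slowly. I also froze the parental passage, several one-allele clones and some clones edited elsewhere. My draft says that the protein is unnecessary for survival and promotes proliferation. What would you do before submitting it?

I would first establish whether those clones still carry both the 129 and CAST versions of each chromosome. Repair after cutting can make a long region homozygous. If that helps cells tolerate the deletion, you could have selected it four separate times, and your PCR would look perfect. Both claims depend on excluding this.

Sequence the parental passage, the four nulls and your other edited clones. At each site heterozygous in the parent, compute CAST reads / total reads, and display the values across the entire genome. A run near 0 or 1 marks loss of heterozygosity. Normal coverage does not exclude it, since two copies may remain.

Similar rates in controls implicate the editing. Losses restricted to nulls, especially favoring one haplotype, hint at selection, although four clones cannot prove it.

Nulls with otherwise unchanged genomes support dispensability in your medium. If all carry long tracts, test survival by removing a covering copy from verified heterozygous cells, and sequence the survivors. Test proliferation against each clone's own add-back, which speaks only for that background.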